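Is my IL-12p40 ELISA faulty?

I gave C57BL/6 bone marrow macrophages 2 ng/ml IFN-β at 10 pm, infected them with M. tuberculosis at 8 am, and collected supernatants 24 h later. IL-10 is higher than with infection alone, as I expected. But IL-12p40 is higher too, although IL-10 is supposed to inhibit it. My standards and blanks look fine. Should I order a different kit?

Keep the kit. Your cells had IFN-β for ten hours before they met bacteria, and a lead of 8–12 h is expected to raise IL-12p40, with a smaller rise in TNF-α. The suppression you have in mind, which works largely through IL-10, occurs when IFN-β arrives within about two hours before infection. Both schedules raise IL-10, so that reading cannot tell you which way p40 will go. Early exposure may prime the cells, but the mechanism is unproven.

To check, dose separate wells 12, 8, 4, 2 and 0 h ahead, then infect and harvest them together. Handle any washout identically throughout. Divide each treated value by its matched untreated infected control, and measure IL-10, TNF-α and IL-1β as well. You can claim a reversal if the p40 ratio is below one at 0 h and above one at long leads within the same experiment. Repeat it with independent cell preparations, since support for this effect is still slim.

Report the result as p40, because bioactive IL-12p70 may remain barely detectable.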